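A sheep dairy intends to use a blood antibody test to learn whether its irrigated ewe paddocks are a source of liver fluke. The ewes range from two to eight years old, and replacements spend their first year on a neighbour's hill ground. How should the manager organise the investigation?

1. Why does the usual approach, testing the oldest ewes, fall short?

Their infections might predate these paddocks. Some Danish dairy cows stay positive without evident current transmission, probably through flukes surviving from youth. Check for that risk in sheep.

2. Would antibody levels or dung tests date the infections?

Neither can do so alone.

3. What should the manager do?

Reconstruct grazing and dosing histories, including dry periods. Find untreated negative ewes before the season and retest about four weeks after grazing ends. If they convert with other exposures excluded, target the paddocks.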